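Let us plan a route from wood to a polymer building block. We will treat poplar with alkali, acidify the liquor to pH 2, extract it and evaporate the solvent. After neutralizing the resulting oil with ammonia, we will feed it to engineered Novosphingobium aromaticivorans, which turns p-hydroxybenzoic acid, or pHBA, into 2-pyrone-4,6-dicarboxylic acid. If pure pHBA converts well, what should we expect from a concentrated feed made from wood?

Be prepared for much more salt and possibly less product. Pure pHBA takes one ammonium ion per molecule. This oil can take about four, most likely because we also extracted other acids. An 80 mM feed can thus contain over 300 mM ammonium, and at that strength conversion can be poor. It is tempting to blame the ammonium, but co-extracted organics could also be responsible, and the evidence is slim.

Your practical job is to record how much base goes in, assay the pHBA and test several dilutions. Follow the absolute ammonium concentration as well as the ratio, including whatever the pH controller adds. For this bacterium, 100 mM is a rough warning. Feed in steps to keep reactor pHBA under about 20 mM, though that alone may not save a strong feed.

There is also a more laborious preparation, in which you extract at pH 5.5 and back-extract into water. It gives a ratio near one, but better conversion at equal strength is unproven. So keep the oil if it behaves like pure substrate, dilute if you can afford to, and otherwise try the longer preparation.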